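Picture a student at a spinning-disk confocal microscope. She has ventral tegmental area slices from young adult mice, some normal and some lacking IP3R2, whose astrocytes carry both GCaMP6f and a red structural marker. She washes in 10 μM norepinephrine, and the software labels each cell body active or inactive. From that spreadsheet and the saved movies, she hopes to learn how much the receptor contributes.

An astrocyte in this region can lose IP3R2 and still release calcium from its stores. Where a normal soma produces large oscillations, a knockout may produce a steady shelf about a third as tall. Her software would call both active, whichever microscope took the pictures, and she might decide the receptor hardly matters.

So what should she do? She begins by opening the wild-type movies. Some laboratories get almost every cell to respond, others get nothing obvious, and nobody knows why. Without a response there, she needs a positive control, such as hippocampal astrocytes, and cannot yet judge the mutants.

Next she outlines cells in the red channel, so activity cannot influence her choice. She subtracts each cell's pre-drug green fluorescence and divides by that same fixed value. For the minute after the field starts responding, she measures the highest point and the area, then overlays the genotypes.

Treat that one third as provisional, because the evidence is narrow. Work out the ratio on your own instrument.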